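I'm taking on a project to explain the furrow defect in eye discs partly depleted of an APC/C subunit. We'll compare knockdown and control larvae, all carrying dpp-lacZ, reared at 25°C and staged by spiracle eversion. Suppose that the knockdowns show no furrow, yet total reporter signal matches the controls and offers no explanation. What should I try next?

Most people would ask whether the knockdowns are simply younger, but staging by a developmental landmark covers that. What bothers me is that every animal would grow up containing the measuring device. A burden that sound tissue absorbs can tip damaged tissue over a threshold, so sharing it doesn't make it cancel. Engineered heart tissue shows such unequal effects: a calcium sensor slightly weakens healthy samples but strengthens certain mutant ones, probably by relieving calcium stress.

Here the device is dpp-lacZ and the vulnerable tissue is the knockdown. I could spend months seeking an initiation mechanism for a defect that the RNAi alone doesn't cause.

This reporter can make a poorly progressing furrow fail to form, even with normal controls and normal total signal. So I'll first repeat the cross to get control and knockdown siblings with and without it, and compare furrow frequency and Elav staining. Posterior medial photoreceptors in reporter-free knockdowns would show that initiation occurs. Then I'll stain reporter-free discs for phospho-Mad. If that is unchanged I'll turn to Wingless, testing any new reporter the same way.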